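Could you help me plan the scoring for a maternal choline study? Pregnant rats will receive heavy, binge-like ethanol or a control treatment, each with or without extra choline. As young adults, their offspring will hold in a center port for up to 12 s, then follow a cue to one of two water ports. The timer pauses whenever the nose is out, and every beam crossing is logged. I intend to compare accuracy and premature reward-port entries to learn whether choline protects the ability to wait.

The customary score for waiting is the premature entry count, but alone it can leave you with no deficit for choline to prevent. In this kind of task, heavily exposed rats of at least one strain show no clear rise in entries, yet they leave the center port and return more often than controls. At holds over 4 s, the excess is roughly a third to a half.

1. Before testing, name two main outcomes: premature entries and these withdrawals, called hold breaks. Entries stay because they can reveal a sex difference that breaks miss.
2. Remove the correction trials that follow errors.
3. From the timestamps, count one break whenever a rat leaves before the cue and returns without entering a reward port. Divide each rat's breaks, and separately its entries, by its eligible trials.
4. Fix any split by hold length now. A boundary at 4 s is workable, though it has not been shown to beat pooling. Expect a larger absolute gap at long holds, which also allow more time to withdraw.
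5. Use one outlier rule for both outcomes, since capping only breaks could flatter them.
6. Model each outcome with ethanol, choline, their interaction and sex, including litter as a random effect. Check the ethanol effect in unsupplemented offspring, then use the interaction to ask whether choline shrinks it. Whether it will is an open question.
7. Compare the two standardized ethanol effects directly, for example by resampling whole litters to get an interval for their difference. Call breaks more sensitive only if they separate your groups clearly better. Significance in just one outcome does not show that.

Fewer breaks would not establish that choline reduces impulsivity, because a steadier or less restless rat could also make fewer. Register both outcomes, and word your hypothesis as "choline reduces the ethanol-related excess of hold breaks."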